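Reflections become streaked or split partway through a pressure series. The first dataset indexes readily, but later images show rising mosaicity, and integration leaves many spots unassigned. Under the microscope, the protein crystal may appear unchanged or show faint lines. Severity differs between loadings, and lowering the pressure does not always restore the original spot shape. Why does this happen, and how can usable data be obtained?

The most likely cause is that the crystal is being squeezed between the anvils, or against the gasket wall, as the chamber shrinks. It bends or cracks into slightly misaligned blocks, giving faint lines and split spots. Clearance differs between loadings, which explains the variable severity, and cracks remain when pressure is released.

Reload with a smaller crystal or thicker gasket, aiming for a crystal no more than about half the starting chamber depth and well clear of the wall. Watch the hole as you compress, and stop if it distorts or drifts. A trial loading without a crystal lets you measure the recovered gasket and see how much depth remains.

The next candidates are rapid compression and a packing transition. To distinguish them, take stills at each step from a thin and a thick crystal. Earlier failure of the thick one suggests contact. Damage following pressure jumps suggests rate, so use 20 to 50 MPa steps with ten-minute waits. Failure at a reproducible pressure, especially with an abrupt change in cell dimensions, suggests a transition. Try collecting beyond it, where a single lattice sometimes returns. If it does not, hold a fresh crystal overnight well below the transition before crossing, which may give the lattice time to adjust. Failing that, change crystal form.

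The medium can also solidify and shear the crystal. Water can freeze near 1 GPa at room temperature, and concentrated salts may crystallize earlier. Look for new grains, extra diffraction or broadened ruby lines, and adjust the liquor if you find them. If only the exposed region deteriorates, reduce the dose and translate between wedges.

For existing images, index each pressure separately, starting from the preceding cell, and mask diamond reflections and gasket rings. Distinct split spots can often be handled by multiple-lattice indexing in DIALS, but continuous streaks rarely integrate well, so discard those frames. If splitting persists, raster with a small beam to find a single good block, or take fresh crystals gently to one target pressure each and merge wedges with matching cells.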